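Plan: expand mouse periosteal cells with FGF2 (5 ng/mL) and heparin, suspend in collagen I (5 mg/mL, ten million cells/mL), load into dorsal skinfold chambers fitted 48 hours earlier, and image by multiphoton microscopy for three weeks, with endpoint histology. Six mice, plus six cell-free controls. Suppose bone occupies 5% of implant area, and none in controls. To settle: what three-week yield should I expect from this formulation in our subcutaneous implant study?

Carrying the 5% figure across assumes that the chamber and a subcutaneous pocket support ossification equally. The cell-free controls show that bone depends on the added cells, but they cannot cancel a site effect, because they share the chamber and would probably give zero at either site.

FGF2-expanded periosteal cells form bone largely by condensing into cartilage, which is then invaded by vessels and replaced. In a pocket, the gel can contract into a thick nodule surrounded by vascular tissue. In a chamber, it is flattened against glass, supplied from one face, and held in stretched skin that can run several degrees below core temperature. These differences act directly on condensation, vascular invasion and maturation. At three weeks, when cartilage replacement may still be under way, even several days of delay could change bone area substantially.

The subcutaneous yield will therefore probably exceed 5%, but the chamber data provide no conversion factor, and 5% should not be used as the forecast. To obtain one, implant the same cell batch and gel volume subcutaneously in mice without chambers, then measure bone and cartilage at three weeks with matched histology, ideally adding micro-CT because the implant shapes will differ.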